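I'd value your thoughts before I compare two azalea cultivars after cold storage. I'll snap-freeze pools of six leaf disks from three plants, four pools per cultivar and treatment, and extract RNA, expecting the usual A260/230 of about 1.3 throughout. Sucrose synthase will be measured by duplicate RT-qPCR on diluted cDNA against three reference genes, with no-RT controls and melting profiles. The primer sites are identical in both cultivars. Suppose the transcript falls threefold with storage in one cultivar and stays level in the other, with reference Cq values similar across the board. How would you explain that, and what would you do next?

I start with what travels alongside the RNA. An A260/230 of 1.3 suggests guanidinium from the lysis buffer, or polysaccharides and phenolics from azalea leaves, any of which can inhibit reverse transcription or PCR. Storage could change that carryover in just one cultivar. To fake a threefold fall, though, it would have to delay sucrose synthase by about 1.6 cycles while sparing three references. With similar purity throughout, diluted cDNA and steady reference Cq values, that seems unlikely.

Then I consider the punch, which wounds the leaf as well as sampling it. Sucrose synthase can respond to wounding, but a threefold change would take much longer than the moments before snap-freezing, and every group gets the same handling. Identical primer sites remove unequal priming as an explanation, while the no-RT controls and melting profiles cover genomic DNA and stray products.

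I would therefore read this as a real cultivar difference in how the transcript responds to storage. My leading explanation is a difference in carbohydrate status or cold signalling: some sucrose synthase genes respond to sugar, so one cultivar may be depleting its reserves or reducing sucrose use sooner. Next I would run a storage and recovery time course, measuring sucrose, glucose, fructose, starch and enzyme activity in matched disks, along with the other sucrose synthase isoforms. If sugars fall first, I would test whether feeding sucrose restores the transcript, against an osmotic control, and then see whether the response tracks flowering quality after storage.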